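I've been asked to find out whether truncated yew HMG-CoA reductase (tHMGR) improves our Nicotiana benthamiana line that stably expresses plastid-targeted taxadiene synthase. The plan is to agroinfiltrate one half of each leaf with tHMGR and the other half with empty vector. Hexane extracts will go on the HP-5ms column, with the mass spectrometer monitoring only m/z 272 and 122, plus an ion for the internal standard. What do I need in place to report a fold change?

First I need to infiltrate tHMGR into wild-type plants, because every leaf of our line makes taxadiene and none can show what the booster does alone. In this species, tHMGR raises a host compound that elutes about 0.1 minute before taxadiene and gives m/z 272, 257, 122 and 107. Both of my monitored ions would count it as product. The empty-vector halves won't warn me, since the compound rises with the treatment itself.

I'll also switch to full scans over m/z 30–300. Then I can compare wild type plus tHMGR, our line plus empty vector, and our line plus tHMGR, looking for the host compound's extra ions at 218, 203, 175 and 147.

If the wild-type extract lacks the compound and the boosted line's peak matches taxadiene throughout, I can integrate normally. Otherwise I'll first try another oven program or column, testing it on a mixture of the first two extracts. I'll calculate the fold change from resolved taxadiene peaks, or report the effect as undetermined if they won't separate.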